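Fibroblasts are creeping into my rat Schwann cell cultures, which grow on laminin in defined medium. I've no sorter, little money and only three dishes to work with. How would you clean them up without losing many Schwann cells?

I'd use a cold jet, which costs almost nothing and works because Schwann cells let go in the cold more readily than fibroblasts. Try one dish first, with a fresh laminin-coated dish ready.

Remove the medium, rinse gently with ice-cold PBS and save the rinse. Then pipette ice-cold medium repeatedly across the surface with a 1 mL tip, checking under the microscope. Stop when most of the slender bipolar cells have lifted and the broad, flat fibroblasts remain. Pool with the rinse, spin at 200 g for five minutes and replate fairly densely, using a smaller dish if needed. Refeed the original dish so you can recover any stragglers.

If they won't lift, try Accutase at room temperature for a minute or two, watching closely. If fibroblasts carry over, leave the suspension on uncoated tissue culture plastic for 20 to 30 minutes, then move the unattached cells to laminin.

Keep them serum-free, with about 10 ng/mL heregulin and 2 µM forskolin to favour Schwann cells, and repeat in a week if necessary. A small well stained for S100 or p75 will confirm purity.

For stubborn contamination, anti-Thy1.1 with complement works well if you can borrow some. I'd avoid cytosine arabinoside here, since it also kills dividing Schwann cells.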